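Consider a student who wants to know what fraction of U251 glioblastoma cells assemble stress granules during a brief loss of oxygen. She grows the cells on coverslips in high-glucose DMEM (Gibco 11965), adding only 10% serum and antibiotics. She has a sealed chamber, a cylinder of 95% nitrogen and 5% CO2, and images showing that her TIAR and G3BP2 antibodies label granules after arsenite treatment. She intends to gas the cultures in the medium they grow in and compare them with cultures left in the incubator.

Before approving such a design, read the medium's formulation. Sodium pyruvate can prevent granules from forming under acute hypoxia, so cells kept in Neurobasal, DMEM/F12 or a pyruvate-containing DMEM should be moved to pyruvate-free medium about an hour beforehand. DMEM 11965 is made without pyruvate, however, and the student adds none. Her 10% serum can stay. She should proceed as she intended.

1. Prepare matched hypoxic and normoxic coverslips in triplicate, all in growth medium. Include an arsenite-treated coverslip to confirm that the day's staining works.
2. Just before gassing, draw off half the medium so that less dissolved oxygen enters the chamber. Do the same to the controls.
3. Flush for ten minutes to bring oxygen below 1%. The CO2 in her gas mixture keeps the medium from turning alkaline.
4. Begin with a total exposure of two hours, as suits an established line, and flush again at the midpoint. If she tries several durations, she should keep the shortest that gives a clear response while the controls remain negative.
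5. Have fixative ready and apply it as soon as the chamber opens. Granules dissolve within 15–30 minutes once oxygen returns, so a delay lowers the count.
6. Stain for TIAR and G3BP2, and accept only cytoplasmic foci that carry both. Examine about ten fields and at least 100 cells per condition in each replicate.
7. Divide the number of cells with granules by the number examined and multiply by 100. Then divide the total number of granules by the number of positive cells. Report both values, along with the medium's formulation.

The difference between her hypoxic and normoxic coverslips can be read directly as the response to oxygen loss under these conditions.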